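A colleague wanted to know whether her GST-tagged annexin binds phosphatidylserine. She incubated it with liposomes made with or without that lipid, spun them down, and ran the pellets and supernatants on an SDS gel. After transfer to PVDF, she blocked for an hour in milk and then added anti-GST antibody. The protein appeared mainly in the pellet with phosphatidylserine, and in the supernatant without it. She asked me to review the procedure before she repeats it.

The usual approach is to block the membrane before probing, and its flaw appears when the targets are lipids spotted on that membrane. There, early blocking can weaken or erase binding, possibly because bulky blocking proteins cover the small head groups. For such overlays, the remedy is to put the dried membrane directly into fresh blocker that already contains the test protein.

Her membrane, however, carries protein transferred from an SDS gel. The annexin met the lipid in a tube, before any milk was present, and the membrane only reports which fraction it ended up in. This is an ordinary western blot, so there is no reason to change the order.

She should again block for an hour, incubate with anti-GST, wash, add the secondary antibody, wash and image without saturating the bands. Loading equal proportions of pellet and supernatant keeps the comparison fair, and a GST-only sample checks that the tag is not responsible. Her reading that the annexin binds the phosphatidylserine liposomes is reasonable, and the repeat can go ahead.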